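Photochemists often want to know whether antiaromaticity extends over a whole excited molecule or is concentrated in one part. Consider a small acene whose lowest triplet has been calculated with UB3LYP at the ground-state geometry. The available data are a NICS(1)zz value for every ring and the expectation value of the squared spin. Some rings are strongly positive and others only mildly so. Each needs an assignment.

**1. Does a positive value establish that a ring is antiaromatic?**

A mild one does not. Relative to CASSCF with the complete π space, UB3LYP adds roughly 10–30 ppm in these triplets. A reading near +10 ppm can therefore belong to a nonaromatic ring, whereas a very large one generally keeps its meaning.

**2. Can a spin check or a standard correction rescue the assignment?**

Neither is sufficient. The exaggeration persists when ⟨S²⟩ is essentially 2. Its size also varies among rings and molecules, and is known for too few systems to justify a constant subtraction. It must be checked for the molecule at hand.

**3. How should the rings be assigned?**

Compute state-optimized CASSCF-GIAO shieldings with all valence π electrons and orbitals active, and negate the perpendicular component 1 Å above each center. Read clearly positive as antiaromatic, clearly negative as aromatic, and nearly zero as nonaromatic. If that costs too much, compare UB3LYP with otherwise identical UHF calculations, whose error usually runs the opposite way. Agreement supports a label. Modest values on opposite sides of zero should both be reported, with the verdict "probably nonaromatic."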